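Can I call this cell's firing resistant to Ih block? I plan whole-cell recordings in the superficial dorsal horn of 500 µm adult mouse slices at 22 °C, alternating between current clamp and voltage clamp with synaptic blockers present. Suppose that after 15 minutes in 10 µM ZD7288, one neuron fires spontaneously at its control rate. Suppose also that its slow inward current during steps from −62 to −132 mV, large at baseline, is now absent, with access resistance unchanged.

Best answer: Yes. In that case you would have measured the loss of Ih in the very neuron that keeps firing.

An early reading causes trouble when time in the bath is the only evidence of block. In slices like yours, 10 µM ZD7288 can take well over an hour to eliminate most of the current, so spikes at 15 minutes ordinarily say little about whether Ih is needed. That is why people who record firing alone should allow 90 minutes.

Your voltage steps answer the question directly. The slow inward component, steady-state minus instantaneous current, is your measure of Ih. It would have gone from large to undetectable with no deterioration in access. Block that early would be unusually quick for this preparation, but the purpose of waiting is to get rid of the current, and in this cell it would already be gone.

Show the before-and-after current traces beside the firing rates, and report that neuron's spontaneous firing as resistant at 15 minutes.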